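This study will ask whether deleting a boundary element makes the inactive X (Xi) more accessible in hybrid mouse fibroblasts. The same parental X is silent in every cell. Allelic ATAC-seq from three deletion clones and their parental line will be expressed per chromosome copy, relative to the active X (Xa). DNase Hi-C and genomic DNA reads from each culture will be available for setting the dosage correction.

Dosage factors will come from interchromosomal Hi-C pairs alone, as the Xi/Xa read-end ratio divided by that library's corresponding genome-wide parental ratio. Including intrachromosomal pairs overstates the Xi by approximately 10–20%, which would understate its accessibility per copy. Scaling to the parental line is unsafe because edited clones can be more inflated, with Xi folding and clone or library properties being equally open explanations.

Apparent imbalances will be karyotyped. We will divide each ATAC-seq Xi/Xa ratio by the interchromosomal factor, substituting the genomic DNA ratio wherever the two disagree.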